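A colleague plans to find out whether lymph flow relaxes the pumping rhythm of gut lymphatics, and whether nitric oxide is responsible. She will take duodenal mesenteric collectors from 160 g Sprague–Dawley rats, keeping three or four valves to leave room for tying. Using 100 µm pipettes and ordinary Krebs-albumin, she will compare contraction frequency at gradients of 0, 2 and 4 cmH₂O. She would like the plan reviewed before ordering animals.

The segment length needs changing. About nine in ten such vessels will not slow under these conditions, inviting the false conclusion that they ignore flow. Most two-valve segments respond without supplements. She should run her gradients on those, add 100 µM L-NAME to the bath for 20–30 minutes to block nitric oxide synthesis, and retest each vessel. Luminal L-arginine at 1 mM makes most long segments responsive, but their slowing often survives L-NAME. Since her question needs no extra length, I would approve the plan with unsupplemented two-valve segments.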